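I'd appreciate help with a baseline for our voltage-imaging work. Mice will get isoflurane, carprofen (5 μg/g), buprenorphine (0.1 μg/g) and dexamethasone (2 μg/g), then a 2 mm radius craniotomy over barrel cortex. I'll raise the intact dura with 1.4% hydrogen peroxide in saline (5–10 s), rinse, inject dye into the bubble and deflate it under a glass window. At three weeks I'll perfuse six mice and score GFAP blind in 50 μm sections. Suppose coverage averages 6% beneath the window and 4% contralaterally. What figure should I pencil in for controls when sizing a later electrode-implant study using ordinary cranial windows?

Let's imagine the implant study turns out wrongly sized because ordinary windows give less GFAP than we expected. Working backwards, we reach the peroxide. The contralateral cortex had neither surgery nor peroxide, so it cannot separate their effects.

How much could peroxide contribute? At 1.4%, it is roughly 0.4 M, enough to injure exposed cells, and thin mouse dura is an imperfect barrier. However, we apply it for only 5–10 seconds, catalase in blood and meninges consumes it rapidly, and we rinse away the remainder. We also give anti-inflammatory drugs and wait three weeks, by which time a mild superficial reaction should largely have subsided. A lasting oxidative lesion would be expected to leave dense gliosis, whereas 6% against 4% is a modest rise that drilling and a glass window can readily explain.

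The dye injection is another difference, but it enters the raised space without a needle track through cortex, so we expect little scarring. For our baseline to fall to 4%, these extra steps would have to cause the entire excess and the craniotomy none, which is unlikely. Even if they caused a quarter of it, we would only move to 5.5%.

We can pencil in about 6% for ordinary-window controls, using the between-mouse standard deviation from the window side for sizing. That assumes the same three-week endpoint, drug regimen, cortical depth and staining threshold.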